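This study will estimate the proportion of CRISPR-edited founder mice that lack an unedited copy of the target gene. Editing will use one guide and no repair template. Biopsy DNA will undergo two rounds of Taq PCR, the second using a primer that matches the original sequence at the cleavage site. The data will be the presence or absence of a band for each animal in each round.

Second-round conditions will be fixed before any founder is scored. Alleles with small indels can amplify at the customary 1.5 mM MgCl₂, which would bias the estimate downward. Reducing MgCl₂ to 0.8–1.0 mM suppresses most indels near the cut at mouse loci. A higher annealing temperature may also be sufficient, and because results are mixed across laboratories, both will be evaluated.

Calibration will use first-round products from wild type, a sequenced mutant with a one-base indel near the cut, and mutant containing 1% wild type. These will be run on an annealing gradient in ordinary master mix, including Tm +4 °C, and at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ with dNTPs held constant. A condition will qualify if it repeatedly amplifies the mixture and leaves the pure mutant blank. If none qualifies, all founders will be genotyped by sequencing.

Every screening run will carry these controls. Founders with a first-round product and no second-round band will be sequenced, and those confirmed will count as lacking wild type, with in-frame alleles reported separately.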